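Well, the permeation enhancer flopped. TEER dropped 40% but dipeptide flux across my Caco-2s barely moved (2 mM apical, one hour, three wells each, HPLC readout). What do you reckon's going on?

My best bet is that most of your dipeptide crosses through the cells on PepT1, or gets hydrolysed, so a modest increase in paracellular flux hardly shows. Even a carrier nearing saturation at 2 mM can move more than diffusion does. The enhancer may also be opening a route that only small ions can use. TEER measures ion conductance, and a 40% fall needn't let much more peptide through.

The quickest way to separate these is to repeat the experiment with and without enhancer, including labelled mannitol or Lucifer yellow. If the marker barely moves either, the opening is too small or too brief. Try two and four times the enhancer concentration, keep it present throughout, and include 2.5 mM EGTA in calcium- and magnesium-free buffer on both sides as a positive control. Check LDH release and next-day TEER recovery so you don't mistake damage for enhancement.

If the marker rises but the dipeptide doesn't, the enhancer works and something is masking it. Add 20 mM Gly-Sar as a PepT1 competitor (or another dipeptide if that's your analyte), and use pH 7.4 on both sides to reduce the proton drive. A lower baseline with a clearer enhancer effect points to PepT1. You can also dose matched wells with 2 mM basolaterally. Passive flux should be similar both ways, so a clear excess from the apical side suggests a carrier.

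Check for hydrolysis on the same plate by measuring intact peptide in both chambers and the cell lysate, and looking for the free amino acids. Also spike some into basolateral buffer that has been on cells for an hour, since losses from the receiver can hide within a good overall recovery. If it's being cleaved, try bestatin, or test the enhancer with hydrolysis-resistant Gly-Sar.

For the rerun, use four to six wells and sample at 30, 60, 90 and 120 minutes, since three wells at one time point could easily miss a 30% gain. Make sure the receiver peaks sit well above your quantification limit. If EGTA increases dipeptide flux but no tolerable dose of your enhancer does, switch enhancers, with sodium caprate as a sensible benchmark.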